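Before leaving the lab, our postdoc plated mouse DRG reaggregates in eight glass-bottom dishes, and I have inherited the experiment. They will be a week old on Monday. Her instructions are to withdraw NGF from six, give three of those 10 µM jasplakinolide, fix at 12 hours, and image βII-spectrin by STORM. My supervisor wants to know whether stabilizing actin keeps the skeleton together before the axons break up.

I will redistribute the dishes into four pairs so that one pair gets drug with NGF, and both drug-free pairs get vehicle. This much jasplakinolide can itself leave spectrin-free patches, even as it holds most of the lattice in register. Withdrawal should instead spoil the spacing and leave coverage alone. A periodicity score would either skip the patches or count them as disorder.

I also need a βIII-tubulin co-stain so that I can find axons regardless of their spectrin. I will take slender, solitary ones from about 3 mm outward, omitting the last 40 µm. Closer in, even healthy axons may show little periodicity. That is not firmly established, so I will look in the fed vehicle dishes.

Widefield images will give me coverage, as the proportion of tubulin centerline positive for spectrin. STORM will give me order, as the difference between the autocorrelation peak around 190 nm and the trough around 95 nm, checked with empty segments included and excluded. If order holds while coverage drops, I will report preservation with patchy loss. Only one culture system underlies that expectation, so my drug-only pair will be the yardstick.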